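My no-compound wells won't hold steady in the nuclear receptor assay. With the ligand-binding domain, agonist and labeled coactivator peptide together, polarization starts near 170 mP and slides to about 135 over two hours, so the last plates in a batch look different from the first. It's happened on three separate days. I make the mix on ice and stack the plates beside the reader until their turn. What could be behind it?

My best bet is temperature. Your mix starts cold and warms in the plates, and stacked plates warm slowly, especially beside a reader that is itself heating up. Warming lowers viscosity and often weakens peptide binding, both of which reduce polarization. Bring the buffer to room temperature before making the mix, switch the reader on an hour early, and equilibrate the sealed plates unstacked, away from its exhaust.

The next candidate is loss of active receptor, since ligand-binding domains can unfold, oxidize or stick to plastic over a couple of hours. Use nonbinding plates with 0.01% Tween-20 and fresh DTT at 1 to 5 mM, and try 10% glycerol or 0.1 mg/mL bovine gamma globulin. A hydrophobic agonist can also disappear onto plastic, weakening coactivator recruitment. Detergent helps here too, as does adding the agonist straight from DMSO into the complete mix. Be careful with BSA, which binds many of these ligands.

To tell these apart in one afternoon, prepare one mix on ice and another at room temperature, and read both every 10 minutes for two hours. Include peptide-only wells and wells with tenfold more agonist. If only the cold mix drifts, settling where the warm one sits, it's temperature. If both keep falling but extra agonist prevents it, suspect agonist loss, although agonist can also stabilize the protein. If both fall regardless while the free peptide stays steady, suspect the receptor, and confirm by seeing whether fresh protein restores the signal. Watch total intensity too, as a decline suggests peptide adsorption or bleaching.

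Should some drift remain, stagger the additions so every plate gets the same incubation, and normalize each to its own controls. A steady 135 mP is perfectly usable if Z' stays above 0.5, and you can retitrate the receptor at room temperature if you need a larger window.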